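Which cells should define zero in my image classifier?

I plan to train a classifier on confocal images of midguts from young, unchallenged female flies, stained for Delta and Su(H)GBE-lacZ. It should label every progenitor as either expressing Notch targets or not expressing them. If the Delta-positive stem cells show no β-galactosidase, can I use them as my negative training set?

Training on blank cells is the usual choice, but it would build in an error: these stem cells can have weak, Notch-dependent target expression that Su(H)GBE-lacZ misses.

Collect images with E(spl)mβ-lacZ, which is bright in enteroblasts and faint in stem cells, and keep Delta for cell identity. Define background from reporter-free guts at identical settings, and confirm that Notch RNAi removes the faint signal. Don't treat brightness as a scale of current signalling. If the control works, train on three qualitative classes: strong, faint and undetected.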